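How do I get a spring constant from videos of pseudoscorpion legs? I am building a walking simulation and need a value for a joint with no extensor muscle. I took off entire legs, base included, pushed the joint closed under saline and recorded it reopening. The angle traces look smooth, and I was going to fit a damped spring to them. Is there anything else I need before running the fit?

That fit could greatly overstate the tissue's stiffness by counting fluid pressure as elasticity. If the leg's base narrows enough to hold hemolymph in, your push generates pressure that reopens the joint.

Repeat the same bend with the coxa removed. Next, sever both neighboring segments midway and test the open-ended joint. Continued quick recoil justifies a tissue spring, whereas sharp slowing and then no recoil suggest local hydraulics. This check has only limited, qualitative backing, and dissection causes damage, so obtain your constant from torque versus angle at controlled pressures.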